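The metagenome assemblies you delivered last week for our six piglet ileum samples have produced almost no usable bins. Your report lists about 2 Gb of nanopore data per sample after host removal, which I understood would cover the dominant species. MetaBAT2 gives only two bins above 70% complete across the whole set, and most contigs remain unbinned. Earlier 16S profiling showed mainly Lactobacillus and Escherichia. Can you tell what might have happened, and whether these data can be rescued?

There's a good chance of rescue, as 2 Gb should cover the dominant species if it's mostly bacterial. I can't confirm the cause without checking the files, but I'd investigate in this order.

1. Coverage may have been miscalculated. MetaBAT2's depth script defaults to 97% read identity, which can discard most nanopore alignments. If its depths are far below those from samtools coverage, rerun jgi_summarize_bam_contig_depths with --percentIdentity 85. Mapping all six samples to each assembly also helps separate species.

2. Related strains or short reads may have fragmented the assemblies. Short contigs despite high depth point this way. Check the read N50, reassemble with Flye --meta if it wasn't used, and try SemiBin2 in long-read mode.

3. Much of the remaining DNA may be pig or feed, which 16S wouldn't reveal. Classify the reads to find the true bacterial yield. Each genome needs about 20 to 30×, or 100 to 150 Mb for Escherichia, and co-assembly can help where depth falls short. If leftover pig repeats tangle the assembly and the DNA was unamplified, try calling 6-methyladenine from the raw signal and see whether reads methylated at GATC assemble better alone. Escherichia has this Dam mark and pigs don't, but expect to exclude Lactobacillus and leave Dam-positive relatives mixed.

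4. Indel errors may be lowering completeness scores. If bins are genome-sized but score poorly, polish with Medaka and reassess with CheckM2.

Any unbinned contigs over 1 Mb deserve scoring individually, since some may be nearly complete Lactobacillus genomes. If reanalysis fails, the reads still support species and gene profiling, and I'd resequence only the most promising samples.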